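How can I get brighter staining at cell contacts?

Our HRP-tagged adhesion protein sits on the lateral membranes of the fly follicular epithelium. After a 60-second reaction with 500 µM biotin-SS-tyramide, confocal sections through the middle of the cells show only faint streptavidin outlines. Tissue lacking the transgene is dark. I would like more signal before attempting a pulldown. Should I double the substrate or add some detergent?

Best answer: Lower the substrate, stepping from 500 down through 50, 20 and 10 µM, and compare biotin with bait in full-depth cross-sections. Keep a concentration at which their peaks overlap and staining is reproducible. A tenfold dilution may not suffice.

Faint outlines can accompany excessive labelling. Your recipe can deposit the brightest biotin on the basement membrane, micrometres outside your focal plane, and extra substrate would probably feed that signal. Dark transgene-free tissue shows only that labelling requires HRP. Run a fresh series whenever the dissection or the targeted compartment changes.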